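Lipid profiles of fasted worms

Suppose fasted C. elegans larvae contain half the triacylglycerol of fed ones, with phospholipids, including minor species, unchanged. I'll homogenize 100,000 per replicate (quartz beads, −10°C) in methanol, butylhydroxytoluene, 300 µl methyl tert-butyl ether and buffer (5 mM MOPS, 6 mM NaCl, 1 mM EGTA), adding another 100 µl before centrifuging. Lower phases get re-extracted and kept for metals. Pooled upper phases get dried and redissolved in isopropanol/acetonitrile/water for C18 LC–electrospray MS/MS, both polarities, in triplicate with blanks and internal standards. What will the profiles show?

I'm borrowing an extraction typically used on plasma, cells and soft tissue, so what does it assume? Solvent must reach the lipids, the phases must separate, and salts must stay in the water. Larvae differ in having a tough cuticle, but quartz-bead homogenization deals with that. Breakage would have to differ greatly between fed and fasted worms to distort a twofold change, which seems unlikely and would shift the phospholipids too.

Could my nonvolatile buffer suppress electrospray and hide minor species? It totals about 12 mM, whereas plasma brings roughly 150 mM salt and extracts perfectly well. MOPS, NaCl and EGTA all strongly favour the lower phase. Wet ether will carry traces, but these should leave the C18 column near the void, well before phospholipids and triacylglycerols. At most I'd expect slightly more sodium adducts, similar in both groups and tracked by my internal standards.

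So I expect fasted larvae to show about half the total triacylglycerol signal, mainly as ammonium adducts in positive mode with the usual ammonium additive. Phospholipids, including detectable minor species, should be unchanged, with coverage comparable to a conventional extraction. I'll normalize to internal standards and larval number, since dividing by total lipid would make phospholipids appear to rise.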